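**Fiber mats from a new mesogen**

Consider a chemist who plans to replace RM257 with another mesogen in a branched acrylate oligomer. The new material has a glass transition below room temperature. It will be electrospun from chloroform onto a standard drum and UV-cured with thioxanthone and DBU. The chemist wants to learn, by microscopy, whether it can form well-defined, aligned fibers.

An unheated run alone could undersell the material. In soft RM257 networks cured this way, infrared warming of the collector improves both fiber definition and alignment. Whether other mesogens benefit is unknown, so make a direct comparison. Spin one solution twice, varying only the infrared heating, with a drum surface near 50 °C as the first setting to try. Wash in dichloromethane, then assess shape by electron microscopy and alignment by polarized microscopy. If warming harms the mat, lower the temperature; otherwise evaluate the new material with the lamp on.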